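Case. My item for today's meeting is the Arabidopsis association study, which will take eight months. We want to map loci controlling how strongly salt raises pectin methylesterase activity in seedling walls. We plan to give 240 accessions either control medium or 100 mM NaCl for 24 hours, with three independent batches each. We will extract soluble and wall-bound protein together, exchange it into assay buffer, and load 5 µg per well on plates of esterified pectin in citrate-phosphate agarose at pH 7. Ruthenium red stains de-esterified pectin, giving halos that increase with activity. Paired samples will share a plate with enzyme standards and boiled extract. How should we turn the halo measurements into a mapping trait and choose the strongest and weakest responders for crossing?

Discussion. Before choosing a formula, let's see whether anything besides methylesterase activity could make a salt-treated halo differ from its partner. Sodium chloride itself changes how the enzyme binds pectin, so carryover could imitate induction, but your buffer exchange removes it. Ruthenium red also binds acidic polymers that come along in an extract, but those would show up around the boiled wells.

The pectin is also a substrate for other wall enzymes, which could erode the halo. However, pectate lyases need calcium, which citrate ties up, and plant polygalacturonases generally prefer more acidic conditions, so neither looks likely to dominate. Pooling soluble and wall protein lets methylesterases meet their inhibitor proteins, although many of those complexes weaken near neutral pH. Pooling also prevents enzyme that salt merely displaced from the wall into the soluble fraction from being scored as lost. So a false rise seems unlikely, but would a real one survive? You want activity in a wall exposed to salt. If ions change how the enzyme works on pectin, that effect is part of the response, and your buffer exchange removes it. Both extracts then meet the same gel, so only lasting changes, such as more enzyme, can separate their halos.

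Nothing you describe shows that salt produces such a change. If it mainly stimulates enzyme already present, the ratios will sit near one even in strongly responding accessions, and you would spend eight months ranking mostly noise. No formula could recover the missing response.

I would hold the screen and pilot about eight diverse accessions in three batches. Extract without NaCl, and split each extract between gels with and without an added 100 mM NaCl. Put boiled extract on both, since salt could alter staining. In matched control and treated seedlings, measure wall methylesterification, for example as methanol released per uronic acid.

Plan to map the batch-adjusted fall in wall methylesterification, provided it varies reproducibly among accessions. The salt response in the gel can serve as a cheaper substitute if it tracks that fall. Choose parents from the consistent extremes of the validated trait.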